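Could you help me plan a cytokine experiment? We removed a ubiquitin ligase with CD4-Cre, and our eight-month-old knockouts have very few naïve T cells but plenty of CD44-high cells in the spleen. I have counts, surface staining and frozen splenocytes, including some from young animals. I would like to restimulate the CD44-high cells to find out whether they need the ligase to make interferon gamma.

Profiles like yours can arise when mutant T cells fade away and the few that Cre missed expand, becoming CD44-high. Restimulating those would measure cells with an intact ligase gene.

Begin by thawing samples from both ages, since even young mice with normal CD44-high frequencies can be affected. Separate naïve from CD44-high cells within the CD4 and CD8 gates, then test their DNA for floxed and deleted alleles. Measure interferon gamma only where deletion is confirmed. Gene retention would reveal poor mutant persistence or competition, leaving mutant memory formation and function untested.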